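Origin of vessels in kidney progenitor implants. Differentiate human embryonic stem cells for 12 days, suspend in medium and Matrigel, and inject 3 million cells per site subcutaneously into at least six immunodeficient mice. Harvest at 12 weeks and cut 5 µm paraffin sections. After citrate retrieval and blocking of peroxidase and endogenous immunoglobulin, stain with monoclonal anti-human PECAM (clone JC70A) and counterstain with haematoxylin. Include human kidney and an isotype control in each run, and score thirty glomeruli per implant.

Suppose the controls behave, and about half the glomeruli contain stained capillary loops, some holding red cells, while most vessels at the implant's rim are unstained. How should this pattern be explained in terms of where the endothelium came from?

The way this could mislead you despite good controls is if the antibody also recognised mouse PECAM. Neither human kidney nor an isotype control tests that, and ingrowing host vessels would then look human. However, JC70A is well established as recognising human but not mouse endothelium in paraffin sections. Your pattern also provides its own check: cross-reactivity strong enough to stain fine glomerular loops should stain the rim vessels, where host endothelium is most abundant, and those are mostly blank.

Red cell peroxidase activity or mouse immunoglobulin in perfused vessels could also imitate staining. But you block both, and any residue would appear in the isotype control on implant sections and in the rim vessels, so neither is a convincing explanation.

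The stained loops are therefore lined by human endothelium derived from the implanted cells, most likely from endothelial precursors present in the day 12 cultures. The unstained rim vessels are most likely mouse vessels growing in from the surrounding tissue. Red cells within the human loops suggest that the two networks have joined, although they don't demonstrate filtration. About half the glomeruli thus contain graft-derived endothelium. The rest may be avascular or supplied by the host, and positive tufts could contain some mouse cells too. A mouse-specific PECAM stain would resolve those details, but your conclusion about the human contribution stands without it.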